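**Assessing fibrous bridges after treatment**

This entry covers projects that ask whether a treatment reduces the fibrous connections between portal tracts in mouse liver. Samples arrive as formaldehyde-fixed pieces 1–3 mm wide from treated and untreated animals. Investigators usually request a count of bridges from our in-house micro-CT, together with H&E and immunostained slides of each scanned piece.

A bridge that is too faint to see will be counted as absent, so establish image quality before embedding the batch.

1. **Run an unstained paraffin pilot.** Combine a narrow core and a long scan with drift correction and phase retrieval, which together greatly improve visibility.
2. **Compare it with stained sections from that core.** Outcomes differ from lab to lab, and liver can disappoint. Keep paraffin if septa and sinusoids are traceable.
3. **Otherwise, switch to freeze-drying.** This is the decisive change, because air roughly triples the density contrast at protein surfaces. Omit eosin, as heavy staining hampers subsequent analyses.
4. **Rehearse on surplus tissue.** Validation is scant, so establish acid concentration, timings and scan settings locally. Reserve an adjacent piece for conventional processing.
5. **Measure, acidify and wash.** Record the fixed dimensions as a baseline. Apply acetic acid, then phosphate-buffered saline, then ultrapure water so that no salts remain.
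6. **Dehydrate in ethanol, snap-freeze and lyophilise.** Use a dryer rated for ethanol. Stop when repeated weighings agree, which indicates dryness.
7. **Measure again and inspect.** Architecture is generally retained, but pieces may contract to about 30% of their starting volume, or two-thirds in length. This inflates counts per unit volume. Cracks and ice damage can also interrupt bridges.
8. **Mount firmly in a dry, closed, thin-walled holder.** Movement blurs edges, and glue or wax in the pores reduces contrast.
9. **Scan dry.** Voxel size is the effective detector pixel size multiplied by the source-to-sample distance and divided by the source-to-detector distance. Several voxels should span a sinusoid so that it can be followed.
10. **Rehydrate, embed in paraffin, section and stain.** H&E and immunostaining remain possible, but compare every antibody with the control because antigens may respond differently.
11. **Confirm bridges on the slides before counting.** Align by vessels and allow for re-embedding deformation. Prepare both groups identically, and report absolute sizes only after validating them.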